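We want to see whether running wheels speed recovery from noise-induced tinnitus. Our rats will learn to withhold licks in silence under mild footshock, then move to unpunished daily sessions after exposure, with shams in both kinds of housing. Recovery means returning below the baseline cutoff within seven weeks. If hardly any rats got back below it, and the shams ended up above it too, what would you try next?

Best answer. I would look at your definition of recovery, which asks animals to return to a standard that you have stopped enforcing. Learned avoidance decays as its owner finds out that the bad outcome no longer comes, and further testing supplies further lessons.

A rat that recovers in your design has no reason to go back to withholding licks. Recovery will be undercounted in both kinds of housing, and you could wrongly decide that exercise does nothing. Shams above the line would point to this. Extending the experiment would not help, and raising the cutoff would mean chasing a moving target.

Next time, leave the training shocks in place after exposure, for shams as well. Kept gentle and infrequent, they hold controls down while allowing tinnitus-like licking to show. Use the lowest current that gets each rat off the spout, usually 0.25–0.75 mA for a second, on half of silent licks or fewer. Allow two shocks per preceding band and ten per session at most. Fix those settings before your four baseline sessions, and keep them through week seven.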